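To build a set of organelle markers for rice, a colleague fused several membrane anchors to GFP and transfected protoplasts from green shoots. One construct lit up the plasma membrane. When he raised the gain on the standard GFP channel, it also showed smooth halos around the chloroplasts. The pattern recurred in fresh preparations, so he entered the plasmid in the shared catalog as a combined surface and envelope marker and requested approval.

Approving this entry could give a plasma membrane marker a false second location, which every later user would inherit. Standard GFP settings can pick up chloroplast autofluorescence as a smooth halo, despite the distance to chlorophyll's red peak. Raising the gain brightens that background, and repeating the preparation reproduces it.

He should view mock-transfected protoplasts at the same raised gain, laser power and display range. Support for this artifact comes from limited qualitative imaging, so he needs to see how strong it is in rice.

Approval should depend chiefly on lifetime imaging of the green signal. He should compare the halos with surface GFP and chloroplast interiors in the same cells. Expect roughly 2–3 ns for GFP and usually less for the interiors. If that equipment is unavailable, he can collect spectral stacks and unmix them with GFP and mock-cell chloroplast references.

Halos without GFP's signature should be logged as background. Halos with it still need markers to distinguish the envelope from surrounding cytosol and membranes. Until then, the catalog should list only the plasma membrane.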